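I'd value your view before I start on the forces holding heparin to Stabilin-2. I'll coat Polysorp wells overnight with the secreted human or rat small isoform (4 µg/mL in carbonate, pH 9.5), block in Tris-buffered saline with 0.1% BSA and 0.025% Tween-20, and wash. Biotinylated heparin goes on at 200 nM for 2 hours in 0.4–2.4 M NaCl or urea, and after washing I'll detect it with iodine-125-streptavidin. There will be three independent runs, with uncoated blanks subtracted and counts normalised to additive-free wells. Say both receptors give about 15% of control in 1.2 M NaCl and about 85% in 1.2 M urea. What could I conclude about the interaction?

I want to know whether anything besides weakened heparin binding could remove 85% of the signal, so I'll start with the plastic. The receptor is only adsorbed, and the additives could conceivably strip it off. But Polysorp holds protein mainly through hydrophobic contacts, which concentrated NaCl tends to preserve or strengthen. The carbonate coat has also already survived Tween and washing, which remove loosely held material. Urea is the more plausible stripping agent, yet those wells keep 85% of their signal. Salt would have to remove most of the receptor to explain the result, and that seems very unlikely.

Next I wonder whether the additives affect the other reagents. Streptavidin arrives after they have been washed away, and neither should damage the biotin tag. BSA or the plastic might retain some heparin, but the uncoated blanks account for that. Any peculiarity of carbonate coating or Tris buffer is shared with the additive-free wells. Salt could alter the receptor's conformation, but gross unfolding of a heavily disulfide-bonded ectodomain in 1.2 M NaCl is much less likely than screening of its attraction to a highly sulfated polymer.

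Urea itself needs a little care, because 1.2 M is a mild challenge and water already competes strongly for hydrogen bonds. A 15% drop therefore doesn't exclude hydrogen bonding or hydrophobic contacts. It does show that the same molarity of an uncharged solute has little effect.

I would conclude that heparin binding to both the human and rat small isoforms depends predominantly on electrostatic interactions, most plausibly between heparin's sulfate and carboxylate groups and basic residues on the receptor. Urea-sensitive contacts appear to contribute little under these conditions. The percentages aren't shares of binding energy, and the residual 15% needn't represent a separate non-ionic mode. I'd run the experiment as planned.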